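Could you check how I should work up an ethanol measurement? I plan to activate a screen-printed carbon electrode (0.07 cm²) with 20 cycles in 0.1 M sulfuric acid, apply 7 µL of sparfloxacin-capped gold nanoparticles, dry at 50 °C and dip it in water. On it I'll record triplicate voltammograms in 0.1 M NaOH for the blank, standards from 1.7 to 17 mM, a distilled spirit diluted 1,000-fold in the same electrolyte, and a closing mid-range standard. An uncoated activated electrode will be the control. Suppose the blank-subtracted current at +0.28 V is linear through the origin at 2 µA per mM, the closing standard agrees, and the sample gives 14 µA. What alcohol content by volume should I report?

Taking the 14 µA as blank-subtracted, we divide by 2 µA per mM and get 7.0 mM in the cell, comfortably inside our calibration. Undoing the 1,000-fold dilution gives 7.0 mol/L in the spirit.

Before converting, we should ask whether all that current belongs to ethanol. Gold in alkali also oxidises other alcohols, aldehydes and sugars, and the uncoated control would not reveal that. In an ordinary unsweetened spirit, though, ethanol outnumbers these by hundreds to one or more, so their contribution should be small. The dilution also makes the sample's electrolyte practically identical to that of the standards. We might worry about the coating fouling or washing off, but the closing standard shows that sensitivity held.

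Now we multiply 7.0 mol/L by 46.07 g/mol to get about 322 g/L. Dividing by the density of pure ethanol at 20 °C, 0.789 g/mL, gives about 409 mL per litre. We need no correction for contraction on mixing, because alcohol by volume is defined as the volume of pure ethanol per volume of finished drink.

We should report about 41% alcohol by volume, with uncertainty from the calibration, triplicates and dilution.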